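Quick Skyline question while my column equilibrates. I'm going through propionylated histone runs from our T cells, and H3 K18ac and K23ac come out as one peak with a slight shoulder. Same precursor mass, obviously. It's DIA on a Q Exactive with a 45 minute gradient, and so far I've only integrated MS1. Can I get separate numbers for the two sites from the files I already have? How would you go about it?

Yes, use the MS2 fragments to split your MS1 area.

1. Add both isomers of H3 18 to 26, with propionyl on the other lysine and, if derivatised, the N terminus.
2. Set MS/MS filtering to DIA with your isolation scheme, and reimport.
3. Select b2 to b5 and y4 to y8, which distinguish the sites, dropping any with interference.
4. Integrate both forms across the whole peak, shoulder included.
5. For each matching fragment, divide the K18ac area by the sum of both forms, then average those fractions.
6. Multiply the MS1 area by that average for K18ac. The remainder is K23ac.

When normalising to all forms of the peptide, count the shared MS1 area only once.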